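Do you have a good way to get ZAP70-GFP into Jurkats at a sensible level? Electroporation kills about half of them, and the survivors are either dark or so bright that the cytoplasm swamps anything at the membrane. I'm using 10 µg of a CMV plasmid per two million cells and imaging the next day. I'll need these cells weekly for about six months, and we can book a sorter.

Make a stable line by lentiviral transduction and sort for low expression. It takes about three weeks and avoids both the electroporation damage and the huge spread in plasmid dose.

- Use a moderate promoter such as PGK, since CMV expression can be uneven and fade in T cells.
- Try several virus dilutions, spinning at 800 g for 60 to 90 minutes at 32 °C with 4 to 8 µg/ml polybrene. Keep a culture that is 10 to 30% positive, so most positive cells carry one copy.
- After a week, sort dim and medium pools. Image both on anti-CD3 glass and keep the dimmest with clear microclusters. A ZAP70 blot will compare the fusion with endogenous levels.
- Freeze at least ten vials early and thaw one every six to eight weeks. Check surface CD3 too, as Jurkats can lose it.

ZAP70-deficient P116 cells are a good host if you want no competition from untagged protein. TIRF also helps, because ZAP70 is mostly cytoplasmic until stimulation.

Meanwhile, try 1 to 2 µg of endotoxin-free plasmid, recover in warm antibiotic-free medium, and image at 48 hours. If virus isn't an option, PiggyBac followed by the same sort works well.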